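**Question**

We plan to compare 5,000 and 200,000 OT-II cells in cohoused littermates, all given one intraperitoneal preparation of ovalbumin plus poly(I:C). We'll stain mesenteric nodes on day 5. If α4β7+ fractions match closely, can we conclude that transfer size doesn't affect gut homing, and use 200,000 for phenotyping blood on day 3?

**Best answer**

People will ask about differing gut flora, but cohoused littermates largely answer that.

The weakness is reasoning backwards from an endpoint. While a response runs, an initial gap can erode until it is invisible. Yeast silencing, for example, strongly blocks a newly induced polymerase but seems feeble after continuous induction, possibly because rare escapes accumulate. Your day 5 nodes would similarly understate the influence of dose, and you would accept exaggerated early homing as normal.

So no. Transfers of 50,000–200,000 raise the nodal α4β7+ fraction on day 3 compared with 5,000, even though competition should seemingly lower it. This unexplained bias disappears by day 5 and doesn't detectably extend to CXCR5+ frequency or relative egress.

Compare nodes at 5,000, 50,000 and 200,000 cells on both days. If early blood requires a large transfer, keep a 5,000-cell node control and report the phenotype as dose-dependent.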